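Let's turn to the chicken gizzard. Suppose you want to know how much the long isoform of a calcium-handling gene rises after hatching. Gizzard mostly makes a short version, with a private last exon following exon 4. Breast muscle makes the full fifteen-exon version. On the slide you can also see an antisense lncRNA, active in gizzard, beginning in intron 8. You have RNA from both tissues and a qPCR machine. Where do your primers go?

Most of you will choose exons 13 and 14. But promoters often fire both ways. The one in intron 8 could make a sense RNA, with a first exon nobody has annotated, spliced to exons 9 through 15. Your primers would call that the long isoform. If it supplies a large, steady background, a real rise will look small. And breast muscle won't warn you if the internal promoter is silent there.

So anchor the forward primer upstream of that promoter. Amplify from exon 4 into exon 5, a junction the short form lacks, or bridge from exon 8 to exon 9. Either way, the internal RNA has nowhere to bind your forward primer.

We know this happens at Trdn in mouse heart. For chicken, you have to find out. Run upstream and distal pairs together. For each, take its amplification factor per cycle and raise it to the power of breast Cq minus gizzard Cq. If the distal answer is far bigger, suspect an internal start, and find that first exon by 5′ RACE.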